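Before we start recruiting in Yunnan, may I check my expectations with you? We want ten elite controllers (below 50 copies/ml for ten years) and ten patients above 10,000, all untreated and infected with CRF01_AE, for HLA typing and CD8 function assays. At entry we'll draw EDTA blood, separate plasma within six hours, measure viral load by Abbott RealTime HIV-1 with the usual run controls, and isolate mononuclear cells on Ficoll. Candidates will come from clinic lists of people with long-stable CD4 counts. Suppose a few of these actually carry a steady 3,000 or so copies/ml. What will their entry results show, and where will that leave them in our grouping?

Abbott RealTime amplifies a conserved stretch of integrase, using a partly double-stranded probe and conditions designed to tolerate sequence variation. It covers the group M subtypes, including CRF01_AE, and quantifies down to about 40 copies/ml with the standard plasma input. Viral RNA also keeps well in EDTA blood for six hours.

Could primer or probe mismatches make one of these people look like an elite controller? To take 3,000 below 50, the assay would have to under-read more than sixtyfold, which is about 1.8 logs or six PCR cycles. Ordinary sequence variation might shift this assay by a few tenths of a log. A loss that large would need a rare, unusually mismatched virus, and being CRF01_AE gives no reason to expect one.

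So I'd expect entry results near 3,000 copies/ml, roughly 1,500–6,000 allowing for assay and biological variation. That is far above your controller cutoff and below your 10,000 threshold. Despite their stable CD4 counts, they will qualify for neither group, so allow for screening some extra candidates.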